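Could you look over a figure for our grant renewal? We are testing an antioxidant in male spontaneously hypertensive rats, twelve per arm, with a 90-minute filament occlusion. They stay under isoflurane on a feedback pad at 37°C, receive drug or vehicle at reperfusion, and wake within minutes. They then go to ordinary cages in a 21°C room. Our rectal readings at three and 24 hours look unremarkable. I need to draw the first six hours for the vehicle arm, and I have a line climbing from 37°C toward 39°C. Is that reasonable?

I would redraw it with an early dip. Isoflurane leaves temperature control impaired after waking, however fast it clears, so expect vehicle rats to reach about 34.5°C around 45 minutes after leaving the pad. Show a gradual recovery over a few hours, and make the mean slightly shallower because individual lows will not coincide. Your three-hour reading could miss all of this.

Remove the climb to 39°C unless you have evidence of hypothalamic ischemia. Even with warming, this strain tends to run only 37–38°C after occlusion.

The dip is inferred from rats without stroke, so check it:

1. Pilot sham and stroke rats with implanted loggers reading every five minutes, and record cage-side air temperature.
2. In the main experiment, set cages half on a 37°C mat for about six hours.
3. Compare each rat's minimum, its timing and minutes below 36°C, looking at absolute values too.
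4. Log for 24 hours, and prolong warming if anyone cools.

Cooling protects the brain, so confirm the antioxidant's benefit under measured normothermia.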